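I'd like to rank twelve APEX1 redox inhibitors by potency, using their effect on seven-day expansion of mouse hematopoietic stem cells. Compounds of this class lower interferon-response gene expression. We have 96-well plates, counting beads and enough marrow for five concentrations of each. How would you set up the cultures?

Your ranking assumes that output falls when the target is blocked. If assay conditions supply that output another way, strong and weak inhibitors look alike. Nerve physiologists meet this with concentrated lidocaine, which releases a peptide even from nerves lacking the channels under test.

Your cultures could supply their own substitute for interferon signaling, and you would discard good compounds as inactive. Albumin-containing media such as SFEM encourage differentiation and inflammatory cytokines, which probably explains why they conceal this dependence even at raised doses.

Run the ranking in low-inflammation medium: F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Count absolute stem cells against vehicle, and put 2 µM APX2009 on every plate as a reference. It should roughly halve the yield.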